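How much does the name on a bottle guarantee? Immunologists treat blood cells with the protein alpha-1-antitrypsin, then use the filtered medium to damp an inflammatory signal in other cells. Some commercial preparations work, while others, at equal concentration, do little, probably because purification leaves one sulfur group in different states.

Cell biologists have similar trouble with antimycin A, which blocks respiration. One lot can stop heart-derived cells dividing while others barely slow them. Nobody knows why, and repeats from the same vial only confirm its peculiarity. In both cases, a property of one purchase passes for a property of the substance.

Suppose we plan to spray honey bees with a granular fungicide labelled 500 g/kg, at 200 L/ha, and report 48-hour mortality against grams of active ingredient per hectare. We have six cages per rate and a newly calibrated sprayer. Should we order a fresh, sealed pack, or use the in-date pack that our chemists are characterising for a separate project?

The sealed pack is tempting, but its contents would be known only from a general specification. Whatever is peculiar to a single supply enters every replicate alike, so agreement cannot expose it. Our pack corresponds to the antimycin vial, and its hidden property is strength. A weak pack would make the fungicide look safer than it is, and a strong one more harmful.

There is a useful difference, however. The cell biologist must compare lots because the culprit is unknown, whereas we can measure ours. Commercial pesticides can hold roughly a quarter less active ingredient than declared, or over a third more.

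Take the chemists' pack, provided that their work includes assaying three representative portions by validated chromatography against a certified standard. Weigh according to that result: if it is 400 g/kg, you need 25% more product. Have each stirred spray solution analysed too, and weigh sprayed discs before, during and after the series. Report the rate as measured concentration in g/L multiplied by measured deposit in L/ha.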